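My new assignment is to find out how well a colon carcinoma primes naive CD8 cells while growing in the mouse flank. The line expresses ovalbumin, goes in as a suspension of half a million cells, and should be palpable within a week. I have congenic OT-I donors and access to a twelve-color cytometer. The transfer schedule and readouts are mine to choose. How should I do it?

This tumor begins with an artificial event, the arrival of many cells at once. When building a model also stimulates the process being measured, the answer can depend on how long one waits. If I transfer immediately, dying cells from the suspension could help prime the donors, and I would give the growing tumor undeserved credit. If I wait and measure only cytokine, I could mistake a weak response for a lack of antigen.

Lung melanoma shows why both matter. Its small established nodules can activate naive CD8 cells in tumor-free nodes, yet few acquire IFNγ production, whether or not the tumor progresses. The strong day 1 response is probably caused by the injection. Results from other groups are inconsistent, and my tumor and site differ, so I have to find out whether this applies.

I'll transfer dye-labeled cells on days 1, 7 and 14, and into unchallenged mice. Each group gets a 24-hour harvest for CD69 and a five-day harvest for division and IFNγ, after five hours with peptide. I'll test nodes for a tumor transcript on transfer and harvest days. My answer will rest on the established tumors, with day 1 showing that the assay can detect effectors.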